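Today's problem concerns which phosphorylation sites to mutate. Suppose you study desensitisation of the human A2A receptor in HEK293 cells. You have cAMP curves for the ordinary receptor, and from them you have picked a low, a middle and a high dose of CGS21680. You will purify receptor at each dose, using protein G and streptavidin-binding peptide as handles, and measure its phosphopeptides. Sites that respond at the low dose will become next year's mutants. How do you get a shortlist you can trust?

Most of us would hang the handles on that long cytoplasmic tail, see normal antagonist binding and carry on. But A2A tagged there with this cassette needs something like twenty times more agonist for a half-maximal cAMP response, probably because it couples poorly to Gs. An antagonist needs no G protein to bind, so it gives you no warning. Your three doses no longer mean what you thought, and your shortlist inherits the error.

So use the other end. It is short and has no signal peptide, yet the receptor signals normally with the cassette there. Write down the order: promoter, Kozak sequence, start codon, two protein G domains, TEV site, streptavidin-binding peptide, whole receptor, native stop.

Next, pick about three stable clones and measure Kd and Bmax by antagonist saturation. Pair them with untagged lines of similar expression, since spare receptors can cover for bad coupling. Run entire agonist curves, because at a saturating dose good and bad receptors may look alike. You want tagged EC50 over untagged EC50 to be about one, within the scatter among clones, with similar plateaus.

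Now you may stimulate and purify. Dissolve the membranes in 0.1–0.5% dodecyl maltoside, at four to eight times the protein mass. Spin, dilute to 0.1–0.2%, capture on IgG, cut with TEV, recapture on streptavidin and elute with biotin. Treat untransfected cells identically.

Before ranking sites, check the surface fraction. Some purified receptor comes from the endoplasmic reticulum and can dilute an agonist effect. Remember also that normal cAMP does not prove normal phosphorylation, so confirm your favourite sites on untagged receptor. And our footing here is one receptor in one cell type. With an untested receptor, try both ends.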